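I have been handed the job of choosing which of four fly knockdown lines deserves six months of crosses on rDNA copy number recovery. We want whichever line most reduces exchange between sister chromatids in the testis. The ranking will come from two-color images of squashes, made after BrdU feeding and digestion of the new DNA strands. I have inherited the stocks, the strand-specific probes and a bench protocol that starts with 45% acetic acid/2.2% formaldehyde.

My ranking means little unless signal depends on BrdU, and that fixative can break the dependence within minutes. Acid damage probably lets exonuclease III attack parental strands too, faking or masking exchanges, so I could pick the wrong line.

I'll fix for 4–5 minutes in 13% acetic acid/4% formaldehyde instead, mixing 130 µL glacial acid and 250 µL 16% formaldehyde with 620 µL water. That concentration isn't a proven optimum, so I'll also process BrdU-free siblings. If they light up, I'll reduce the acid until they're dark, with readable spreads, before ranking anything.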